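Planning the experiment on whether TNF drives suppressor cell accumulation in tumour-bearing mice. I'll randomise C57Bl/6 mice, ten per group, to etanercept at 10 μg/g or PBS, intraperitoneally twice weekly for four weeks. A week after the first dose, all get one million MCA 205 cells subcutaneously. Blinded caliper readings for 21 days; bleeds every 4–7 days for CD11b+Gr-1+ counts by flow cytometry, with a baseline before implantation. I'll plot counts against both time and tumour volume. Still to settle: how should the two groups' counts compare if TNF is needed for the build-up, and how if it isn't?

Let's draw counts against time first. Bigger tumours generate more CD11b+Gr-1+ cells, so if etanercept slows growth, counts could fall for that reason alone. That effect could be substantial, but our plot against volume addresses it wherever the groups' sizes overlap.

Next, etanercept also binds soluble lymphotoxin α3. To mislead us, lymphotoxin would have to drive most of the accumulation. TNF is abundantly made by myeloid cells and supports their survival, so it is much the likelier target.

We might also lose blockade if mice make antibodies against this human protein. Roughly 200 μg twice weekly is a generous dose, so early failure is unlikely, though late convergence would justify checking drug levels.

If TNF is needed, we expect PBS counts to climb as tumours grow, while etanercept counts stay nearer baseline or rise much less, remaining lower at matched tumour volume. The gap should be clearest in the second and third weeks. If TNF isn't needed, both groups should follow the same curve against volume. Their time courses will also overlap if growth is unchanged, while slower growth would simply delay the rise in treated mice.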